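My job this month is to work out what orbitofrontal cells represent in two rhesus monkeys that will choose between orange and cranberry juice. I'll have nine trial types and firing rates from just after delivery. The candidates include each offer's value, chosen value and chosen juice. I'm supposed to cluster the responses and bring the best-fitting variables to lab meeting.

A quick answer would present the top-scoring list as the complete one. Maximising adjusted mutual information (AMI) here, two-cluster peaks aside, selects roughly half as many variables as regression, and different ones. The procedures aren't directly comparable, and the real number is unknown.

I'll get a provisional count by adding regression variables while each explains at least another 5% of responses, then let AMI choose that many. Any claim about the number must wait until I've tested both methods on simulations with known variables. My slide will show the best subset at every size.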